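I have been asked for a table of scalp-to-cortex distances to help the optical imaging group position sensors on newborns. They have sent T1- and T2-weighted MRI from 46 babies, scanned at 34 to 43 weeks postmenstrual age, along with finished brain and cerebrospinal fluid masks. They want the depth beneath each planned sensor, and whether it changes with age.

Every depth starts at the scalp, so one misplaced patch could spoil a sensor's entry. My instinct is to give FSL Betsurf both images. In newborns, however, adding T2 can nearly double mean scalp error and more than double the 95th percentile, even at term.

I will therefore threshold T1 alone, after dropping cropped, blurred or swollen heads. I need the cutoff that maximises w0 × w1 × (m0 − m1)², where w and m are the voxel fraction and mean intensity on each side. Then I will fill the mask in three planes and keep its one-voxel boundary.

T1-only Betsurf will be my comparator. I expect similar averages but larger worst misses. The evidence is limited, so I will trace about three babies at each of four ages and have a colleague repeat two. Nearest-boundary distances, measured in both directions, will give each baby's mean, 95th percentile and maximum error. If the means are close, the smaller tails decide which surface I measure depths from.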